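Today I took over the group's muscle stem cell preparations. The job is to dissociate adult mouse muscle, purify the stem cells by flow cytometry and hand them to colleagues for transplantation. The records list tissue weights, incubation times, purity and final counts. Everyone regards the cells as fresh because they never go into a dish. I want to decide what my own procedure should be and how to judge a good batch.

Skipping culture does not guarantee potent cells. The digest itself activates p38 and JNK, and that costs survival and engraftment in ways a purity figure will miss. I have to intervene while the stress is happening.

My first priority is continuous cover with both inhibitors. I will use 10 µM SB202190 with 2.5 µM SP600125, freshly added, in the enzymes and in the holding, lysis, staining, sorting and collection buffers. Newly dissected muscle and washes will get a tenfold dilution.

My second is less time at 37 °C. I will stop after 20 minutes, let the tissue settle and rescue the suspended cells onto ice. Only the undigested pieces go back, with new enzyme mix, to finish at 40 minutes.

A good batch should beat a matched DMSO control on viability and yield, with more Pax7 and Calcr RNA and less Myod1. Since the grafting evidence is sparse, I will ask a colleague to transplant both. Anyone who wants to study the stress response itself will need a separate batch made without the drugs.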